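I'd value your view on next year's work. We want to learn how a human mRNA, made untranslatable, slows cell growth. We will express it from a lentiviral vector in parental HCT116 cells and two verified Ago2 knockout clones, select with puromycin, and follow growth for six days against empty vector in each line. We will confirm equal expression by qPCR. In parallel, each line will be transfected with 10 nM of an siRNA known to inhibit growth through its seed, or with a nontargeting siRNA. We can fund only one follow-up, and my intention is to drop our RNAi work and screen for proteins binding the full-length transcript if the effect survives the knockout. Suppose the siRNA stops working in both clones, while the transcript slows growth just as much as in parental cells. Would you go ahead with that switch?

That outcome would make a good case that the transcript does not need Ago2. Two verified clones make a clonal accident unlikely, empty vector in each line accounts for selection and baseline growth, and equal expression argues against extra transcript masking a partial rescue. But dropping RNAi requires the broader conclusion that small RNAs are not responsible.

Ago2 is the main slicing Argonaute, yet repression through a seed needs no slicing. Ago1, Ago3 and Ago4 can all recruit TNRC6 proteins to silence targets, and your knockout leaves their genes intact. If the transcript is cut into small guides, or changes which cellular microRNAs get loaded, the remaining Argonautes could carry the effect.

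Does the siRNA control close that gap? Its failure is real evidence, because it shows that one seed-driven effect depends on Ago2 in these cells. However, it tests a single synthetic duplex delivered once. Ago2 can activate a fully paired duplex by cleaving its passenger strand, whereas the others must unwind it more slowly, so the siRNA could fail at loading while seed repression remains functional. Fragments made continuously from your transcript would have different structures, sequences and abundance, and need not share that dependence. With Ago2 gone, they might simply occupy Ago1 and Ago3.

You could then see exactly the result you describe with an RNAi mechanism still operating. A screen using full-length RNA would almost certainly return binding proteins, as long RNAs generally do, and you would spend your only follow-up on them while the active molecules were short fragments. An undiminished effect does shift the odds away from RNAi, but not far enough for me to take that risk.

I would hold the switch for one small addition to this experiment. Express the TNRC6-derived T6B peptide, which blocks seed-mediated repression across the Argonautes, in both transcript and empty-vector knockout cells, and verify the block with a microRNA reporter. If the growth effect weakens, stay with RNAi. If it persists with silencing disabled, fund the screen.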